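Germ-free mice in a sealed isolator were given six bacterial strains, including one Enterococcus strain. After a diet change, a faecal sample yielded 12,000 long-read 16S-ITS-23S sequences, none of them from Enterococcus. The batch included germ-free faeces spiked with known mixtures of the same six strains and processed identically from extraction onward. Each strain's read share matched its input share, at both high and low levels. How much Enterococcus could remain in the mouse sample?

A strain with share p and relative recovery r contributes about Npr of N reads. Zero reads has probability exp(−Npr), and setting this to 0.05 gives a ceiling of about 3/(Nr).

When recovery is unmeasured, long amplicons can miss a genus at 10% or more, despite good depth and positives elsewhere. This varies among laboratories and needs checking locally. Here the spiked faeces supply that check, showing r near 1 for the only Enterococcus strain involved.

The usual 95% upper limit therefore applies: 3/12,000, or about 0.025%.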